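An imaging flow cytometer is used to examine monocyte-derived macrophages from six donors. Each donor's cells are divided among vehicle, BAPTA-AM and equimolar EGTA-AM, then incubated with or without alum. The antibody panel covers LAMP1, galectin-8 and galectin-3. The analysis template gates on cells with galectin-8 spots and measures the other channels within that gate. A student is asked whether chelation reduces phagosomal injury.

**Why could the template give the wrong answer?**

Recruiting galectin-8 can require a brief, local escape of Ca²⁺, which BAPTA captures and the slower EGTA tends to spare. Injured BAPTA-treated cells could therefore fall outside the gate and appear protected. The loss occurs in the cell, so it affects any instrument.

**How should the student measure injury?**

Remove the galectin-8 gate and analyse all focused single cells, with independent spot masks for each channel. Count every compartment positive for galectin-3, whose recruitment persists under chelation. For each donor and pretreatment, subtract the mean count without alum from the mean with alum, then compare pretreatments within donors. Tabulate galectin-8 separately, including the proportion of galectin-3-positive compartments that carry it.

**What would fewer galectin-8 spots with unchanged galectin-3 mean?**

This would suggest failed recruitment with continuing extensive damage. The comparison is a necessary check, because evidence from bacterial injury may not extend to alum. Galectin-3 can overlook small lesions, so assess those by release of preloaded dextran, which is also needed if both markers decline.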